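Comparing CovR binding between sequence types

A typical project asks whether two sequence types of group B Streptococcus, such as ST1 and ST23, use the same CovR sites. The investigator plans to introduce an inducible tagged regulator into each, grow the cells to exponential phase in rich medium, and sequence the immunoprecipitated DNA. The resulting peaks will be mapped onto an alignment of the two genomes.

Induce each strain with 50 and, separately, 200 ng/ml anhydrotetracycline. A lone low dose can disguise common sites as strain-specific ones. Possible causes include unequal phosphorylation, lower protein abundance and poorer DNA recovery. Compare enrichment at each aligned site, inside and outside promoters, because peak totals mislead and phosphorylation differences can hide binding in either strain. Findings on this vary by laboratory, so measure abundance by immunoblot and phosphorylation on Phos-tag gels before claiming specificity. Record a site as common when each strain meets the same threshold at one or both doses.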